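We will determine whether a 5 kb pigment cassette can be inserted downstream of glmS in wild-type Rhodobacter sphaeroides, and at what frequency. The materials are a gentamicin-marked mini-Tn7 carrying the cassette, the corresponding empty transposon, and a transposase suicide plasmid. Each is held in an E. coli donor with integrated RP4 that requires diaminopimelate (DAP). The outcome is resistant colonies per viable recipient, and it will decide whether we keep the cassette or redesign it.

A hasty analysis would read blank plates as evidence that the cassette is too large or toxic. In this host, mating with only the transposon and transposase donors can give no colonies regardless of cargo. We will therefore judge the cassette only under conditions that recover the empty transposon.

**Delivery.** The primary condition will include a DAP-dependent helper strain carrying pEVS104, which improves recovery even when both donors encode RP4. In parallel, we will build a recipient constitutively expressing tnsABCD from pBBR1 and grow it with 25 µg/mL spectinomycin. Pre-expression should raise recovery substantially, probably by overcoming the short supply of transposase. Since support for both measures is limited, we will include a three-strain mating for reference.

**Mating.** Washed cultures at OD600 3 will be combined as 1 mL recipient, 200 µL transposase donor, 400 µL transposon donor and 400 µL helper. These are starting amounts. Mixtures will be pelleted at 4,000 × g and spotted on antibiotic-free DAP agar at 30°C, for four hours or overnight, with three independent matings per condition.

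**Counting.** Spots will be resuspended in 1 mL. Dilutions and the concentrated remainder will be plated on Sistrom's medium with gentamicin and without DAP. Recipients will be counted without antibiotic or DAP. Frequency will be resistant CFU divided by total recipient CFU, corrected for dilution and volume. Blank plates will be reported as below a detection limit of one divided by the recipients plated.

**Verification.** We will confirm junctions by PCR and measure cassette expression. Integrants from the pre-expressing recipient will be grown unselected for 24 hours, and twenty colonies will be patched for spectinomycin sensitivity, with roughly a third expected to be cured. Growth will be compared with the parent in our experimental medium.

**Decision.** If both transposons fail, we will troubleshoot delivery. We will consider redesign for poor insertion only if the empty transposon integrates readily and the cassette repeatedly does not.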